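Dear colleague,

A succinate transporter that takes up nothing is easily written off as dead. Yet millimolar TCEP, added to protect it from oxidation, can silence healthy protein, probably by binding weakly where the much scarcer substrate should. Any plentiful helper ingredient may shape a result that we blame on something else. Now to your plan.

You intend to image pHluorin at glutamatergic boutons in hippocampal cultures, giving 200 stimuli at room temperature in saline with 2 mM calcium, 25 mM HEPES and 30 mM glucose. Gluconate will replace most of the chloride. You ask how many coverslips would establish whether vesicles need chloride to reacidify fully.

Before counting, look at what is abundant and never varied, because replication only makes its bias more convincing. Your TCEP is HEPES, although it acts differently. Vesicles trap it, and in low chloride their pump probably stalls before overcoming it. Expect a plateau that looks like a chloride requirement but disappears with less HEPES or with methanesulfonate.

Matching HEPES is therefore not enough, and you can't simply omit it as you might a reductant. Spread a pilot over six conditions: chloride, gluconate and methanesulfonate, each in 5 and 25 mM HEPES. Fit plateaus freely, and time acidification separately by quenching surface fluorescence at pH 5.25. Then choose your sample size from the variation in that rate, since slowing is the chloride effect that survives.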